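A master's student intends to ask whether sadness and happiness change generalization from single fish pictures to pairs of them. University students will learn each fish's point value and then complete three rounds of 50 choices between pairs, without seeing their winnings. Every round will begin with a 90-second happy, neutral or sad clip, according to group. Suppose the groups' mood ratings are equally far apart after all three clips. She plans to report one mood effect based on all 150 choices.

Question 1. What would her single estimate get wrong?

It would understate the initial effect, by something like a third to a half. When adults make these choices without feedback, the films' influence shrinks with each round, and her estimate mixes the strong early effect with weaker later ones.

Question 2. Don't the steady ratings show that each clip restored the effect?

No. They show that each clip shifted reported mood. Ratings keep responding in this task while the behavioral effect fades, so evidence of persistence has to come from the fish choices themselves.

Question 3. What should she calculate and report?

She should assign 1, 0 and −1 to happy, neutral and sad, and 0, 1 and 2 to the rounds, then fit a mixed-effects logistic regression with group, round and their interaction. If the group coefficient is b and the interaction is c, the successive effects in log-odds are b, b + c and b + 2c. She should report all three with confidence intervals, giving b as the initial effect.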